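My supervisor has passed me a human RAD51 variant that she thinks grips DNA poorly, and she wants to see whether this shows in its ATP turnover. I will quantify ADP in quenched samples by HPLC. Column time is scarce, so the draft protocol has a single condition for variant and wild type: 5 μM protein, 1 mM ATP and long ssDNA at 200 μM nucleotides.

I should titrate DNA around 15 μM nucleotides, or 3 per protomer, running both proteins at 0, 5, 10, 15, 20, 30, 50 and 150 μM. Those injections are worth the time because RAD51 turnover climbs and then falls as ssDNA increases. At 200 μM, a depressed wild-type rate could erase an almost twofold gap.

Peak position addresses her question. If the variant needs more DNA to peak, I will suspect binding or assembly and test binding directly. If it peaks alongside wild type but lower, poor grip is probably not responsible.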